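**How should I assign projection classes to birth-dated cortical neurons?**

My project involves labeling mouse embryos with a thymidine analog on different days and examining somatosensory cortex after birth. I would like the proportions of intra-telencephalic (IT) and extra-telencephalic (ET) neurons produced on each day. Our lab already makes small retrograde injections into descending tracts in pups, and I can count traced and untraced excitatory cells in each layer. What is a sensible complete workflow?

The key decision is to give IT neurons their own positive label. Small internal capsule or peduncle injections mostly reveal neurons born at E13.5. They leave almost the entire E12.5 cohort blank, but those cells do not label from the corpus callosum either. Treating blanks as IT creates a false early IT wave and can turn the birth order around.

Young IT neurons broadly grow callosal axons, even if they later withdraw them, while traced ET neurons almost never do. You can use that difference as follows.

1. Cover E12.5, E13.5 and E14.5, taking the plug morning as E0.5. Traced ET births peak at E13.5, whereas most layer 5 and about half of layer 6 IT neurons arise at E14.5.
2. Operate at P5. Later pruning will hide much of the layer 6 IT population.
3. Saturate the callosum itself with 0.5% fluorescent cholera toxin B, since cortical deposits miss axons. Begin with sites 1.0 and 1.4 mm posterior to bregma and 0.5 mm lateral. Deliver about 460 nl each across depths of 1.05–1.35 mm, at no more than about 9 nl per second.
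4. Adjust placement until pilot brains collected two hours later show tracer confined to the tract.
5. Collect experimental brains at P10 and inspect the uninjected hemisphere. Most upper-layer and 5A neurons, and roughly a third in 5B and 6, should be labeled. Discard underfilled brains because they exaggerate ET numbers.
6. Score labeled deep excitatory neurons as IT and the rest as presumptive ET. For each layer and day, divide labeled birth-dated neurons by all birth-dated excitatory neurons.
7. Confirm little overlap with CTIP2 and, in some animals, almost none with a second color injected subcortically.

List cells that neither tracer reaches separately and try TLE4 staining. Deep-layer completeness is uncertain, as is whether larger or thalamic injections would capture the earliest cohort. You will not learn ET subtypes or adult connections, and other areas need validation.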